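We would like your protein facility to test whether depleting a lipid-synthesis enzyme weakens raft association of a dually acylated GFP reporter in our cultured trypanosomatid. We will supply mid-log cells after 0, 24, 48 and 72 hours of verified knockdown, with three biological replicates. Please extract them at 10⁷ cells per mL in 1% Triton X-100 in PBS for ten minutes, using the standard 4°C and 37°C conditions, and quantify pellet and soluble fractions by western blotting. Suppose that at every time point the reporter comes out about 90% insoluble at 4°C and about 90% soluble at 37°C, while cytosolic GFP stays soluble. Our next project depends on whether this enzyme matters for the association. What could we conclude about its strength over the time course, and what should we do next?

The tempting reading is that the enzyme does not matter. Cytosolic GFP staying soluble argues against incomplete lysis or general trapping, and release at 37°C argues against aggregation or firm cytoskeletal attachment. Fixed cell density limits changes in the detergent-to-membrane ratio. The reporter therefore behaves as a detergent-resistant membrane protein throughout.

Strength of association is a different matter. Insolubility reflects a contest between lipid packing and detergent penetration, and it can fall steeply over a limited temperature range. At 4°C, even a weakened membrane may resist extraction, while at 37°C even a normal one dissolves. If knockdown lowered the midpoint from, say, 25°C to 15°C, both standard conditions could look unchanged. Values near 90% at either end suggest two plateaus, and more replicates there would not locate the transition.

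The association could also be truly unchanged. Verified knockdown does not establish loss of the lipid product, since residual activity, slow turnover or uptake from the medium might sustain it. Sterols or other lipids might also compensate. These possibilities would matter for interpreting a negative result, but the present design cannot yet distinguish one from a hidden shift.

The supportable conclusion is thus that cold detergent resistance persists for 72 hours, while its strength remains undetermined. The enzyme should not be dismissed on these data.

The next step should be a temperature series. Uninduced cells should first be extracted at 4, 10, 15, 20, 25, 30 and 37°C, with detergent, density and duration unchanged. All four time points should then be compared in triplicate at temperatures closely bracketing half-solubilisation, with the fitted midpoint as the readout. A progressive fall would indicate weaker association as judged by detergent resistance, although it would not prove that rafts exist in living cells. Overlapping curves with narrow confidence intervals would argue against a substantial effect.

It is very likely that this will be more sensitive than the two extremes, but whether a shift will appear is open. Two precautions apply: keep the blots within their linear range, and measure the enzyme's lipid product in parallel samples before accepting a negative result.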